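A virologist would naturally assume that RNA which purifies with virus shells and resists digestion is packed inside them. Yet cellular RNA survives the same treatment without any shells, possibly sheltered in cellular complexes, so cargo is overestimated. In general, a method that cannot tell contents from neighbours credits a structure with both.

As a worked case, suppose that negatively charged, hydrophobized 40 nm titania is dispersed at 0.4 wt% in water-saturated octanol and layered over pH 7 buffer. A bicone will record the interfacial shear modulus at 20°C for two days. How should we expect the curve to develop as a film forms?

Film formation is being inferred from drag alone, and anything touching a boundary adds drag, whether embedded or merely resting there. The interface corresponds to the shell, and sunken titania to the stray RNA. The modulus might therefore climb without a plateau even if the interface, usually negative itself, repels the particles.

Negative silica behaves this way, probably because water dissolved in octanol makes it aggregate and sink. Presaturation supplies that water from the outset and may worsen the error. For titania this is a suspicion to test. Stand dispersions in dry, partly wet and saturated octanol, and dry octanol over buffer, for two days, matching the cell's material and oil depth. Track haze and supernatant concentration. If water promotes settling, start dry and interpret only readings before appreciable deposition. Separately, compare pendant drop tension with a particle-free blank. Report an unending rise with haze and unchanged tension as probable sedimentation.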